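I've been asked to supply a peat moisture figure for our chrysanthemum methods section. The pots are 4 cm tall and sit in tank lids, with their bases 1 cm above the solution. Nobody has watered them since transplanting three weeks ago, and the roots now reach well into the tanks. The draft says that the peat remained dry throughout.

I can't assume that. Just three wet roots stuck together can wick solution across this gap and keep peat above 70% water by volume. A pot could have dried early and become soaked after its roots crossed.

I'll inspect the roots in place, since lifting creates bundles, and score them as not reaching the solution, separate, or bundled. Then I'll oven-dry samples from each class and calculate percent water as 100 × grams lost / pot volume in cubic centimetres. I'll report each class's frequency and moisture. Describing the early days will require fresh transplants.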